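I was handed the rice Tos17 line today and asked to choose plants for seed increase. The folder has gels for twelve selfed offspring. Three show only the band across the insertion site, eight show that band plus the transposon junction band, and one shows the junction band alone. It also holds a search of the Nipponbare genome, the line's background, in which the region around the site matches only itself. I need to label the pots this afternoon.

Could any of my two-band plants really be homozygous? That happens when a homeolog or close paralog takes over the flanking reaction after both target copies are interrupted, and I would catch it by sequencing those plants' own bands. But rice is diploid, and the search shows that this region has no duplicate, so I can skip that work and trust the gels. I will label three plants wild type, eight hemizygous and one homozygous, then increase seed from the homozygote and keep two hemizygotes in reserve.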